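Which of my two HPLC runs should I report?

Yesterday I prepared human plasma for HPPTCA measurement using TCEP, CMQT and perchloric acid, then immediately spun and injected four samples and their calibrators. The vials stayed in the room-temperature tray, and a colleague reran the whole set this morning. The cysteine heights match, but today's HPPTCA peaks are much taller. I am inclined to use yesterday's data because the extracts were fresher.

Use this morning's samples with this morning's calibrators, after one more injection confirms that the height has stopped changing. Yesterday you measured an unfinished reaction. Cysteine is tagged in minutes, but excess CMQT captures HPPTCA over about five hours following acid addition, even in separated supernatant. The product then lasts two days or more.

Yesterday's calibration cannot cancel the shortfall, because each vial was caught at a different stage. In future, give every acidified tube five hours at room temperature, with the excess CMQT still in it, before centrifuging and injecting.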